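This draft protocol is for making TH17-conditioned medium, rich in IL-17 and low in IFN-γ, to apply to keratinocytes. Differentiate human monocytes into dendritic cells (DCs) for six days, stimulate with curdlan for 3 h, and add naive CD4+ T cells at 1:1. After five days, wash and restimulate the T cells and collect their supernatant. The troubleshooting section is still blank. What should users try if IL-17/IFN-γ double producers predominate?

Look first at the handover, where cells only hours into their own response begin to shape another population. If a restraining signal is built more slowly than the activating ones, early partners are activated without the restraint, and prolonged contact afterwards need not correct them.

For these T cells the restraint is TGF-β. Dectin-1 triggers its activation through a chain of events lasting many hours, so at 3 h it is probably still unavailable. The draft thus favours double producers, and users could waste weeks replacing donors or curdlan lots. Tell them that the length of DC priming can turn the phenotype around, and have them test it before blaming the stimulus.

1. From the same donors, prepare unstimulated DCs and DCs primed for 3 h and 48 h.
2. Assay active TGF-β with reporter cells when the T cells go in. An ELISA on acid-treated samples measures the total and will miss the difference.
3. Add 20 ng/ml active TGF-β1 to a duplicate 3 h co-culture. If its lack is the problem, double producers should fall to around 20% of IL-17+ cells.
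4. Adopt 48 h priming if it lowers that fraction while preserving total IL-17+ frequency, and measure both cytokines in the medium before use.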